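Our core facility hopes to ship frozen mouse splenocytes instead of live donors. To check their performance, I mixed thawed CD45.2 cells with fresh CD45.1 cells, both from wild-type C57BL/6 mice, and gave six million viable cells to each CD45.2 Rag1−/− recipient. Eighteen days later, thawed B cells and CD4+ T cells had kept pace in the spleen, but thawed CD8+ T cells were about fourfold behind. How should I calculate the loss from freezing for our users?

Quoting a fourfold loss would blame the freezer for a gap that two fresh preparations might also produce. In CD45.2 Rag1−/− hosts, wild-type CD45.1 CD8+ cells can outnumber their CD45.2 counterparts two- to tenfold while CD4+ and B cells remain level. Your balanced lineages therefore offer no reassurance, and the present result is confounded with congenic background. Here is how to isolate freezing.

1. Add a fresh CD45.2 versus fresh CD45.1 group to every run. This is the essential change. Take fresh and frozen CD45.2 cells from littermates, share one competitor preparation, and match hosts, sex, viable dose and harvest day.
2. Stain each inoculum and each harvested spleen to obtain the live CD45.2/CD45.1 ratio within each lineage. Thawing can change a suspension's composition, so the overall ratio will not do.
3. Calculate L = log2(harvest ratio/input ratio) for every recipient and lineage.
4. Subtract mean L in the fresh group from mean L in the frozen group, and report a confidence interval with experiment as a block. Two raised to this difference is the relative recovery after freezing, provided the marker and freezing effects multiply. If fresh cells also trail fourfold, the estimated cost of freezing is zero.
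5. Choose group sizes from the scatter in your own controls. The bias varies too much to borrow a correction, and the evidence is narrow, covering only spleens at one time point.
6. Confirm by freezing the CD45.1 cells instead, since real damage should follow the treatment. You could also put fresh and thawed cells with the same marker into separate hosts, although that can miss defects that require competition.
7. Obtain absolute counts and measure division and death before telling users that thawed cells expand poorly.

For CD4+ and B cells that remain balanced, say that freezing had no detectable effect in this assay.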